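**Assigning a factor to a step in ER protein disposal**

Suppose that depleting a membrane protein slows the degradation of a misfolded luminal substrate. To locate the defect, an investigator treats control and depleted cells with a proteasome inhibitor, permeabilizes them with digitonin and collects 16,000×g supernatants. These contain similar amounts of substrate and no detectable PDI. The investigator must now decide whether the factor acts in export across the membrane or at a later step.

Equal bands seem to place the defect after export, but each band combines free substrate with cargo inside small vesicles. PDI largely remains in the ER and does not reveal these carriers. If depletion blocks export while more substrate enters vesicles, the sum may hardly change. Each band gives only an upper limit on extracted free protein.

Resolve the two pools in both conditions before comparing them:

1. Keep the first pellet and a supernatant sample. Centrifuge the rest at 100,000×g for 30 minutes at 4°C.
2. Verify that the cleared liquid retains Hsp90 and has lost the vesicle marker ERGIC-53.
3. Digest both supernatants with trypsin, starting at 0.3 mg/ml for one hour at 4°C. Substrate digested only when Triton X-100 is added was enclosed.
4. Using equal cell equivalents, calculate cleared supernatant / (cleared supernatant + both pellets).

A lower value after depletion supports an export defect, provided protease protection and flotation show that exported substrate has not merely aggregated or stuck to membranes. The vesicular share is poorly characterized across substrates, so it cannot be assumed constant. The comparison describes accumulation under proteasome inhibition rather than normal flux.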